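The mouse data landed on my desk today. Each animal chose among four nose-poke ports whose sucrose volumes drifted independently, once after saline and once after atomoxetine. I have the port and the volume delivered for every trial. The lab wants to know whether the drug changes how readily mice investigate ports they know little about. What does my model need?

Mice may repeat pokes from several trials back. A last-poke bonus leaves that looking like uncertainty avoidance, so weaker repetition could conceal reduced exploration.

I'll give every port a trace, zeroed each session: H ← H + α(chosen − H), with chosen coded 1 or 0. Then P ∝ exp[β(μ + φU + ρH)], where μ is Kalman-filtered reward. U counts distinct other ports tried since this port's last poke, a provisional choice I'll cross-validate against Kalman uncertainty.

I need hierarchical drug shifts on both ρ and logit α, alongside β and φ. The φ shift answers the lab's question.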